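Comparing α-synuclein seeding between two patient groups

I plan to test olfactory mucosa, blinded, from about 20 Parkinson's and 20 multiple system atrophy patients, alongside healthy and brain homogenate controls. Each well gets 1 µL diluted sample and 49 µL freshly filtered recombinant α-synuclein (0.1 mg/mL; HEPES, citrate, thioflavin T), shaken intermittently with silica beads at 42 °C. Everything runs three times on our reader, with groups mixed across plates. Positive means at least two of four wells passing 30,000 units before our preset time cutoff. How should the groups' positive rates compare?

Both diseases involve misfolded α-synuclein that can reach the olfactory mucosa and seed the recombinant protein. Seeds in nasal samples are sparse and patchy, so some patients in each group will probably test negative even when the brain homogenate controls respond strongly.

Aggregation is sensitive to beads, shaking and substrate batch, so might another laboratory call your samples differently? It could for borderline ones, especially with a threshold in instrument-specific fluorescence units. To create a false difference in your comparison, though, handling would have to differ between the groups. Yours share one reader, reaction mix and preset rule, and are blinded and mixed across plates, while three runs will expose unstable calls. Variation between laboratories is therefore no reason to doubt this comparison.

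The size of any gap is harder to predict, because the diseases carry different α-synuclein conformations and nasal involvement varies among patients. With 20 per group, each person shifts a rate by five percentage points, and each rate has a 95% margin of roughly 20 points either way. A gap of two or three patients would mean little.

Expect substantial, probably overlapping positive rates in both groups, as a rough estimate half or more of each, with few or no healthy controls positive. A positive call should separate patients from healthy people much better than it separates Parkinson's from multiple system atrophy.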